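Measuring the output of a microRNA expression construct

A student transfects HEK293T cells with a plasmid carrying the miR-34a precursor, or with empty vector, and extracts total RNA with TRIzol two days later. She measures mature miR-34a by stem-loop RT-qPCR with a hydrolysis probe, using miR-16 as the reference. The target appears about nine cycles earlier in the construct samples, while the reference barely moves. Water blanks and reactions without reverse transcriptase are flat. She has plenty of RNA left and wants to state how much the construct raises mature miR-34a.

Reporting a 500-fold rise would credit the cells with signal that may come from the plasmid itself. DNA survives both TRIzol and column purification of total RNA, and stem-loop assays can detect DNA encoding the precursor, even with a probe. Most of this signal needs reverse transcription, probably because the enzyme also copies DNA. **The flat no-RT wells therefore do not exclude it.** Mass for mass, plasmid can give from about as much signal as RNA from overexpressing cells to hundreds of times more. Only a few assays have been examined, so test your own.

1. For each sample, mix 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer and 40 units of RNase inhibitor, with water to 20 µL. Prepare a matching mock tube without DNase.
2. Incubate both for one hour at 37°C.
3. Add EDTA to 5 mM, a customary protection against RNA hydrolysis. Heat at 75°C for 10 minutes and chill on ice.
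4. Remeasure the concentration and dilute to 2 ng/µL.
5. Put 5 µL (10 ng) into each 15 µL reverse transcription, then run qPCR in replicate.
6. Calculate ΔCt = Ct(miR-34a) − Ct(miR-16). Fold inflation is approximately 2^(ΔCt treated − ΔCt mock), so a two-cycle shift would mean a fourfold overestimate.
7. Take RNA-free plasmid through the whole procedure with and without DNase. Signal that disappears on treatment confirms both susceptibility and successful digestion.

Calculate overexpression from treated construct and treated empty-vector samples. Digestion becomes optional for this assay and sample type only if inflation is near one, within replicate error.

Three smaller choices remain. Titrate around 10–20 ng and use a range where ΔCt is constant, since higher inputs can depress apparent expression, especially against U6. If target and reference share a reverse transcription, mix their primers fresh and confirm agreement with separate reactions. Finally, target the dominant 3′ variant, but do not call the result variant-specific, because variants differing by a nucleotide or two are also detected.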